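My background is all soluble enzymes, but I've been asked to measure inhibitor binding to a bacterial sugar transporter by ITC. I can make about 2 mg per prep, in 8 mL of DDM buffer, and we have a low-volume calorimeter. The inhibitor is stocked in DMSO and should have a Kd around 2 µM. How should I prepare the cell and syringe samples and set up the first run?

Aim for 20 to 30 µM transporter in the cell and ten times that concentration of inhibitor in the syringe, giving a comfortable c value of 10 to 15. Assuming 50 kDa, that's 1 to 1.5 mg/mL, so at 300 µL per loading you'll get about four runs per prep.

The main difference from soluble enzymes is that DDM micelles can concentrate with the protein, and mismatched detergent produces heat. Use the largest cutoff that retains your protein, ideally 100 kDa, then run SEC in 0.02 to 0.03% DDM and concentrate as little as possible afterwards. If you need a 50 kDa cutoff, choose polyethersulfone (Vivaspin), which can pass dilute DDM freely, whereas 50 kDa regenerated cellulose (Amicon) and 30 kDa devices tend to accumulate it. Retention varies, so check by concentrating buffer alone and titrating unconcentrated buffer into it, which should give only small heats. Dialysis won't readily equalize DDM. Dilute the inhibitor into the same batch of SEC buffer, and match DMSO exactly in both samples, at 2% or less. Spin both, checking that the inhibitor stays dissolved.

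Start at 20 to 25 °C with 750 rpm stirring, a discarded 0.4 µL injection, then 18 injections of 2 µL, 150 seconds apart. Load slowly to avoid bubbles. Run inhibitor into buffer with matched DMSO first, since it costs no protein and reveals mismatch or partitioning into micelles.

If the heats are tiny, change the temperature by 10 degrees before concluding there's no binding. A low stoichiometry usually means some inactive protein. If the inhibitor won't dissolve at syringe concentration, reverse the titration if you can concentrate the protein enough, or try tryptophan fluorescence.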